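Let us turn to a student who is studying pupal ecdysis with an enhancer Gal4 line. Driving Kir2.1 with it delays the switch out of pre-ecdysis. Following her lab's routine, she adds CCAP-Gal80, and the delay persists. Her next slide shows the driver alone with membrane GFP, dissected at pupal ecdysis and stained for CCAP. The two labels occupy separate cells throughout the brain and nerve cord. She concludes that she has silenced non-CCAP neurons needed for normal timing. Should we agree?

We should. Think about what it would take for her conclusion to fail. Her driver would have to make Gal4 in the CCAP neurons, and the Gal80 would have to fall short of blocking it. That can happen. MIP-Gal4 is active in the ecdysis-starting cells of abdominal neuromeres 1–4, and CCAP-Gal80 restrains it incompletely. With that driver, you would reach for a Gal80 made from one of the co-expressed bursicon genes.

But look again at her slide. Even without any Gal80, her driver labels no CCAP cell, in any segment, at the stage she scores. There is no detectable Gal4 activity in those neurons to escape repression. Swapping in a bursicon line would give them no further protection, and an unchanged delay is just what the anatomy predicts.

So she can carry on normally. She measures from the beginning of pre-ecdysis to the beginning of ecdysis, compares with her parental controls, and assigns the delay to the non-CCAP cells in her pattern. Her next task is to find out which of them matter.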